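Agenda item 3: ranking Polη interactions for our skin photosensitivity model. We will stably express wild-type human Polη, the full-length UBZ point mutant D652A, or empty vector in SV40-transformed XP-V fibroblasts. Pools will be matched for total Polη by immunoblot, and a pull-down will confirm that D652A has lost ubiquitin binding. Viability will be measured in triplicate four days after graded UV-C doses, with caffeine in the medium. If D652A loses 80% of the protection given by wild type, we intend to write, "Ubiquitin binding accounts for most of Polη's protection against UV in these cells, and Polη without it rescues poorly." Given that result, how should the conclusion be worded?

I first want to know whether the 80% loss would be believable. Empty vector sets the floor, wild type sets the ceiling, and pools average out integration effects. Matching total protein removes simple instability as an explanation. Caffeine sharpens the dependence of survival on Polη, but it is present in every arm, and four days across graded doses should resolve a difference this large. I would believe that D652A rescues poorly.

The proposed sentence goes further, treating D652A as Polη with ubiquitin binding subtracted and nothing else changed. The pull-down shows that binding is gone, but cannot show that this is why protection fell. I doubt catalysis is damaged, since residue 652 lies far outside the polymerase domain. I am less comfortable about its neighbors, because the same C-terminal region carries the nuclear localization signal and a PCNA-binding motif.

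Could an altered zinc finger do more harm than having no finger at all? It remains in the full-length protein, where it could disturb other contacts or hinder productive engagement with PCNA, all at normal abundance. Polη also has PCNA-binding motifs outside the UBZ, so it has a plausible route to lesions without ubiquitin. A protein lacking the domain might therefore rescue well even though D652A fails. I have no evidence here that this happens, but these three arms would look identical either way.

That matters for a ranking, because I would be crediting one interaction with everything one substitution costs. Both halves of the draft sentence depend on that step, and more replicates would not secure it.

I would write: "At matched expression, D652A, which disrupts ubiquitin binding, provided about 20% of wild-type UV protection in SV40-transformed XP-V fibroblasts with caffeine. This is consistent with a role for the UBZ, but the substitution may have effects beyond lost ubiquitin binding." I am confident in that wording, while the share attributable to ubiquitin binding itself remains unestablished.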